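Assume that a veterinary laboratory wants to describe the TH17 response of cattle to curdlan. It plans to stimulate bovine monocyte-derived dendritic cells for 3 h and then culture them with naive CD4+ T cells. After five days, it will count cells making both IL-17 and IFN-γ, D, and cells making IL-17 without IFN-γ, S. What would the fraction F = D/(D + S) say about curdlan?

A hasty reading would assign a high F to curdlan alone. Yet in the human equivalent, active TGF-β restrains co-production, and short-primed dendritic cells supply too little. F therefore depends on priming time, being about 3/4 at 3 h and 1/5 at 48 h.

It follows that interpreting F requires varying time and TGF-β while holding curdlan constant. Since the effect is unproven in cattle, start at 48 h and check matched 3 h cultures with and without 20 ng/ml active TGF-β1. If both changes lower F, reject co-production as curdlan's characteristic response, and report F by priming time.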